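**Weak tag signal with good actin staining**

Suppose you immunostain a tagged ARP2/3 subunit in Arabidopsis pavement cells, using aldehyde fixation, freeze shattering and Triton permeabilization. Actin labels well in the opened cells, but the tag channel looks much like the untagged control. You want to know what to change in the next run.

**Likely cause:** The complex has washed out. Practical experience with HA-tagged ARPC4 is that detergent solutions remove it unless the tissue is pre-fixed with the crosslinker MBS. Its resistance to 1% Triton in microsomes does not assure survival during staining. More shattering is not the answer, as the actin label shows that antibodies entered.

**Remedy:** Dilute MBS from dry DMSO immediately before use, and keep fixatives free of Tris, glycine and thiols. Fix at room temperature in 100 mM PIPES, 10 mM EGTA, 4 mM MgCl₂ and 0.05% Triton, pH 6.9.

1. Begin with 400 µM MBS for 20 minutes. This is the essential change.
2. Follow with one hour in 200 µM MBS, 2% fresh formaldehyde and 0.5% glutaraldehyde.
3. Wash, freeze-shatter, permeabilize for one hour in PBS with 0.1% Triton, and stain.

Look for granular signal over very low background. If actin is still all that labels, verify tag expression and the antibody, and then lower the detergent.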